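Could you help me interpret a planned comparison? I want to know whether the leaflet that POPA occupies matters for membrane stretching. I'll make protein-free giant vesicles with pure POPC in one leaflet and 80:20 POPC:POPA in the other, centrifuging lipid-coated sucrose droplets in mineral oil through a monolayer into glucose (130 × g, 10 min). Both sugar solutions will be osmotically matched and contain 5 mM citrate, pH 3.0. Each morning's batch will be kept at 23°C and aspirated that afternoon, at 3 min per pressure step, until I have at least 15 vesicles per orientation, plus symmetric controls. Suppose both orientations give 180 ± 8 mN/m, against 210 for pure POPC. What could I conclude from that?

If the conclusion that orientation doesn't matter were wrong despite sound controls, the unseen step would be the wait between preparation and aspiration. Symmetric controls are unchanged by exchange between leaflets, so they cannot reveal lost asymmetry.

Charged POPA flips slowly, but its first pKa is roughly 3 to 4. At pH 3.0, a substantial fraction is neutral, and that small, uncharged headgroup crosses far more readily. Preserving asymmetry would require a half-time well beyond the several-hour wait, whereas a rough expectation here is minutes to an hour or two. With equal pH on both sides, both preparations will probably approach 10% POPA in each leaflet.

The matching 180 ± 8 mN/m values would therefore most likely describe the same scrambled membrane made twice. The drop from 210 would suggest that POPA softens POPC by about 14% at this pH, but would establish nothing about orientation. Truly opposite orientations might also match, since leaflet stiffnesses add, but this experiment would not have tested that. Prepare the vesicles near neutral pH, measure promptly, and verify sidedness before and after each session, for example by annexin V binding to separate aliquots, calibrated against symmetric 0%, 10% and 20% POPA vesicles.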